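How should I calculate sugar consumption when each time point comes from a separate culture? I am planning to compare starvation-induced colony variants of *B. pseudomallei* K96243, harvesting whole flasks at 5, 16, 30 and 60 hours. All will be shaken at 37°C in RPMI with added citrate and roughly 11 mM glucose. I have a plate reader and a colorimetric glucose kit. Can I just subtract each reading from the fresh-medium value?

You will need a gluconate assay too. In these cultures, gluconate rises to roughly 30–90% of the glucose provided before disappearing by 30–60 hours. Your subtraction would give the right final total but exaggerate earlier consumption, whether you use separate flasks or resample one.

1. Save starting medium, and harvest replicate flasks of every variant at each time. Variants that look alike on glucose can be far apart on gluconate.
2. Measure both compounds in the same supernatant. An enzymatic gluconate kit suits your reader, provided you check recovery of a known addition in your medium. Proton NMR would give both at once.
3. Convert the results to mM and add them within each flask.
4. Subtract that sum from the starting sum, then average the replicates. This is net consumption. Expect no clear fall over the first five hours, and anywhere from about 30% to almost all of the pool to remain at 16 hours.
5. Calculate rates from changes in the sum between harvests. Falling gluconate shows only that removal exceeds production, so it cannot date the onset of uptake.
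6. Make sure the biomass is believable given everything removed, including citrate and amino acids.

Why would this happen in K96243, which has no annotated glucose dehydrogenase? The likeliest explanation is that it has such an enzyme, as yet unassigned, which oxidizes the glucose. The accumulation itself is known to occur. Whether the gluconate is formed in the periplasm or secreted from the cytoplasm makes no difference to your calculation, because carbon sitting in the medium has not been consumed.

Keep your flask design, run both assays on every harvest, and report the fall in glucose plus gluconate.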